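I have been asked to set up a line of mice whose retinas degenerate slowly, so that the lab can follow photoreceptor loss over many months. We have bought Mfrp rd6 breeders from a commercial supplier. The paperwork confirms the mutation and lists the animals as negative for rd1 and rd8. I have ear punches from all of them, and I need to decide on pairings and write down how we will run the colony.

Before pairing anything, I need one more genotype. Purchased rd6 stock can carry Pde6b rd10, which lies in exon 13, and an rd1 assay aimed at exon 7 will call those mice wild-type. Carriers show no detachment, but about a quarter of the pups from two carriers will be homozygous. Those pups lose the outer nuclear layer by six weeks, which would ruin a slow model.

I will confirm rd6, rd1 and rd8, then amplify exon 13 separately from every founder and Sanger sequence c.1678C>T. On the coding strand, C alone is wild-type, overlapping C and T is a carrier, and T alone is a homozygote. Only rd6 homozygotes that are wild-type at the other three sites get paired. I will archive their DNA and test later imports the same way.

A panel finds only what it targets, so the first litters also get optical coherence tomography (OCT) at four and six weeks. Detachment or severe thinning in a subset would suggest a second mutation. Nobody has established how common rd10 is, but checking ours costs one amplicon per founder.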